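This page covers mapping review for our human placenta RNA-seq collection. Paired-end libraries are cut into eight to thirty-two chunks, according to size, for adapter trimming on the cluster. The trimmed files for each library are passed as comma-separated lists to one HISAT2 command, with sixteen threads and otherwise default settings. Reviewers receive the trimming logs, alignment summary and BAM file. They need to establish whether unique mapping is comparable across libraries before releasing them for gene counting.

All of a library's chunks enter one HISAT2 process, whose threads share the splice sites it learns. Chunk count becomes a concern when separate processes align the pieces, because each learns fewer junctions and can report multimapped reads as unique, probably by missing their other placements. Here only trimming is done separately, so review the summaries in the normal way.

1. Check that the two mate lists name their files in the same order, since HISAT2 pairs reads by their order in the input.
2. Compare the summary's input total with the sum of pairs that survived trimming. Agreement is a check against omitted or duplicated files.
3. Take the unique and overall alignment percentages directly from the summary. They already describe a whole-library run and need no allowance for chunk count.
4. Examine any library that stands apart for poor base quality, residual adapters, ribosomal RNA or contamination, as these commonly alter mapping.
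5. Release the libraries that pass. An extra unsplit alignment would only repeat what the pipeline has already done.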